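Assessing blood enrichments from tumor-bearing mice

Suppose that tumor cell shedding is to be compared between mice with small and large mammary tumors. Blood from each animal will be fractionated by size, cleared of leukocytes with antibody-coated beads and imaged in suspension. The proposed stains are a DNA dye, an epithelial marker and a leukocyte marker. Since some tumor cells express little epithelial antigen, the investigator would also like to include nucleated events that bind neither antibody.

A free nucleus satisfies that definition as readily as a tumor cell does, since DNA dyes do not depend on cell integrity. In human blood, healthy or melanoma, size sorting and leukocyte depletion leave bare nuclei as the leading class of nucleated background, about half of it. Their share in mice is unsettled, and they should be treated as a possible contributor.

Begin with blood from tumor-free mice, handled exactly like the experimental samples. Examine paired brightfield and DNA images of about 100 marker-negative events. The sign to look for is a nucleus with no surrounding cytoplasm. Where many have this appearance, confirm that concanavalin A picks them out and include it in the routine panel, together with mouse-reactive leukocyte, erythroid and megakaryocyte markers.

A bare nucleus is then scored as DNA-positive, concanavalin A-positive and negative for tumor and lineage markers. Tabulate this class for every animal, and exclude it along with the identified blood cells before comparing marker-negative candidates between the two tumor sizes.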